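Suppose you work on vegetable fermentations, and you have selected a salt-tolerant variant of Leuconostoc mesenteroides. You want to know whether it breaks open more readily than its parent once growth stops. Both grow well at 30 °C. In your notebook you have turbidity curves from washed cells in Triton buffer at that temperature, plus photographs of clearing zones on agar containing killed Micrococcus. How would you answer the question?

Think first about what those measurements can see. The zones report wall-degrading activity. The curves report lysis after detergent has permeabilized the membrane. If your strains differ in the membrane itself, both tests may miss it. You could leave out the detergent, but at 30 °C you may get two almost flat lines. You need another way to encourage lysis, and that is warmth.

So vary temperature and detergent together. Take roughly the growth optimum and something moderately higher, here 30 and 37 °C, and run each with and without 0.05% Triton X-100. The warm buffer with no detergent is the comparison I most want you to remember. If you run out of room, sacrifice extras such as heat-killed controls and protect the two warm conditions.

At the bench, grow three or more independent cultures of each strain to an OD600 near 0.6. Spin them at 5,000 × g for 15 minutes at 4 °C, wash once in 50 mM potassium phosphate at pH 7.0, and resuspend in that buffer to about 0.7. Share each suspension among the four conditions, with one plate per temperature. Read every 15 minutes, and carry on longer if little happens. Subtract your blanks, divide each reading by the starting one, take that from one and multiply by 100. That is percentage lysis. Within each condition, ask whether the strains differ by more than replicate cultures do, in either direction. Then do it again another day.

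What would the answers mean? A gap found only without detergent, with equal zones, hints at the membrane. A gap that survives detergent points toward the hydrolases or the wall. To blame a particular mutation, you must restore the original gene and retest.

I should add that this reasoning comes from one family of lactococci, and the membrane explanation is unproven. Your four conditions will test whether it carries over to Leuconostoc. Whether it matters in cabbage takes a fermentation to find out.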